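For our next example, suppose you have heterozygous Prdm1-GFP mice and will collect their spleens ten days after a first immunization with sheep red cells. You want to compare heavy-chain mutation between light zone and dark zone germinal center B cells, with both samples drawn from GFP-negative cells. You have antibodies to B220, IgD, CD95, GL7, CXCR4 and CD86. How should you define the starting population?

Use the ordinary germinal center gate: B220-positive, IgD-low, CD95-positive and GL7-positive. Then select the GFP-negative cells, with wild-type germinal center cells showing you where to draw that line, and divide them into zones using CXCR4 and CD86.

Now, there is an occasion when requiring GL7 costs you something in these very mice. If you are after mutated cells that express Blimp-1, you miss a reporter-bright population with little or no GL7. For that question, you would examine GL7 and GFP together and add those cells.

But look at whom we are studying today. Both samples are GFP-negative. Every one of those bright cells would be removed at the reporter step, whatever we did with GL7, so widening the gate to reach them gains us nothing.

Sort your two samples, sequence the heavy-chain variable regions, and express mutation as 100 times the germline mismatches over the bases assessed, with follicular B cells as background. For this comparison, the GL7-positive gate stays as it is.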